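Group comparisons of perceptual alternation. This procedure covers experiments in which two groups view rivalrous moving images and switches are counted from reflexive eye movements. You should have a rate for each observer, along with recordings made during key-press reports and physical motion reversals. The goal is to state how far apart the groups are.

Subtracting raw means probably understates the gap. Slow switchers tend to read high and fast switchers low, despite correlations near 0.9.

1. Fit measured rate = h × reference rate + f, because proportional misses plus steady false alarms would explain this. Don't assume brief percepts are selectively lost.
2. Verify against physical reversals, because noisy reports also flatten slopes.
3. Compute (measured rate − f)/h, separately by group if errors differ, since unequal errors can exaggerate gaps.
4. Check corrected rates against held-out references, because evidence for this model is thin.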